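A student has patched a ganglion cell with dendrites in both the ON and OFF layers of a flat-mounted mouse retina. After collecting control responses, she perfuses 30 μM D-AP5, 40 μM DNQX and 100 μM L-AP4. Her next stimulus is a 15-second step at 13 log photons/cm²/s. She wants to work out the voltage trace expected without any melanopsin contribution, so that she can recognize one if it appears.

Cones release glutamate in darkness, exciting OFF bipolar cells through GluK1-containing receptors. If DNQX spares some, the ganglion cell retains an excitatory conductance. Light reduces it by g, giving ΔV ≈ −gR(E − V), where R is input resistance, E the excitatory reversal potential and V the dark voltage.

Because E exceeds V, predict sustained hyperpolarization, with possible bursting when excitation returns. Population spiking may conceal this. Blocking GluK1 with 1 μM ACET drives g toward zero, so add it before expecting flatness or invoking melanopsin. Laboratories disagree, so verify by comparing late-step voltage before and after ACET.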